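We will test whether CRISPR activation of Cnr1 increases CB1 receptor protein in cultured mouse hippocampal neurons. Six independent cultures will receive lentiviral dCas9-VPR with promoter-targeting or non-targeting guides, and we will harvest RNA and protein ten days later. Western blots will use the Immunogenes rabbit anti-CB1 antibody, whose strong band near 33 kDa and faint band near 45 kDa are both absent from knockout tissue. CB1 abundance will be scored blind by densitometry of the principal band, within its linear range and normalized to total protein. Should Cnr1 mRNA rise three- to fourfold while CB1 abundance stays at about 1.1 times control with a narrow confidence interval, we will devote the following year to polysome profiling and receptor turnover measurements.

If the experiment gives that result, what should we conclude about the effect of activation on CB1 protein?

Mouse CB1 has about 470 amino acids, which puts its mass near 53 kDa before glycosylation. The band chosen for scoring runs at 33 kDa. Hydrophobic membrane proteins often migrate faster than their mass predicts, so the faint 45 kDa band is a plausible candidate for the intact receptor. The stronger band could be a compact, incompletely denatured form, but it could also be a cleavage product or a shorter translation product.

Several ordinary explanations for a flat result can be set aside. Both bands disappear in knockout tissue, so an unrelated protein is unlikely. A three- to fourfold rise in mRNA would show that activation worked. Linear detection and total protein normalization address saturation and loading, while a narrow interval from six independent cultures would exclude a large change hidden by noise. Ten days should also allow a receptor with ordinary turnover to accumulate.

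None of these safeguards establishes what the principal band represents. The knockout shows that it depends on Cnr1, but a fragment would pass that test as well as the whole receptor. If its amount is limited by a processing step, it could stay constant while intact CB1 increases. Because the upper band is faint, even a severalfold increase there might attract little attention, and the proposed score would omit it entirely. Intact receptor that aggregates during sample heating would also go uncounted. I cannot say that either will happen, but both are credible ways to produce an apparent mismatch between RNA and protein without any translational repression or accelerated degradation.

I am therefore confident only in the narrow conclusion that activation would have left the 33 kDa species nearly unchanged. Its effect on full-length CB1 would remain unresolved, and the result would not yet justify a year of mechanistic work. Before making that commitment, the applicants should quantify the 45 kDa band separately within its own linear range and measure receptor number by saturation ligand binding in sister cultures.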